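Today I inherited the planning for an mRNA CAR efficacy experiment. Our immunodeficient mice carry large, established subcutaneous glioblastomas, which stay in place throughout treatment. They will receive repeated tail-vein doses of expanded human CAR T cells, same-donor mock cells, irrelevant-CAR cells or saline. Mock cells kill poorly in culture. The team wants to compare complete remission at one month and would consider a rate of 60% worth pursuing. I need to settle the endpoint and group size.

Remission counts combine what the receptor does with whatever donor T cells do unaided. The unaided part can dominate when surgery leaves a tiny subcutaneous remnant and unexpanded cells are injected directly onto it. Mock cells can then clear roughly 80–100% of tumors, and I would need tumor burden during days 2–8 to see the CAR's effect.

Our tumors are large and remain intact, with cells arriving through the circulation. There is no tiny remnant surrounded by injected T cells, so I have no reason to import that control rate. One-month remission answers the team's question, and I will keep it as primary.

Using 10% mock remission as a planning assumption and 60% as the target, 80% power at two-sided 5% significance requires about 7.85 × (0.09 + 0.24)/0.50², or 11 mice per arm. That approximation is rough for small groups, so I will check exact power and allow for losses. I will randomize by starting volume, score remission blind, and compare CAR cells with both T cell controls using Fisher's exact test.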